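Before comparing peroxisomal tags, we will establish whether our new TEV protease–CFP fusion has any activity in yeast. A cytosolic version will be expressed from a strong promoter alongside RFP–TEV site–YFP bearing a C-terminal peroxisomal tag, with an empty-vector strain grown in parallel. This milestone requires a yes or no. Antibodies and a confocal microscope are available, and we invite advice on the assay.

Review: These are the ingredients of an assay in which an enzyme may follow its substrate across a membrane. That misleads when uncut material is used to count what crossed. In tag rankings, the protease probably enters peroxisomes on the reporter, and blots can hide large differences in import.

The error, however, requires an inference about where or when cutting happened, and this milestone makes none. A cut in either compartment shows that the fusion works.

An ordinary western blot is therefore appropriate. Lyse both strains under denaturing conditions, load equal amounts, and probe for RFP. A fragment of the size expected for free RFP, present with the fusion and absent with empty vector, is enough to answer yes.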